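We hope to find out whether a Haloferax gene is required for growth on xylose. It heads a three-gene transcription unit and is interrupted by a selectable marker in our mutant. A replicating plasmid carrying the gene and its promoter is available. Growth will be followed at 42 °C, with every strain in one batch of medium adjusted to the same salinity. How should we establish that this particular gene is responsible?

Differences in salt are the first worry with halophiles, but your shared medium removes them.

What catches my eye is that the cell would hold the same sequence in two places. That permits recombination, after which an apparently separate addition can influence the genes beside the original. If your marker blocks transcription of the other two genes, a crossover could release the block. Growth owed to either of them would appear to come from the first.

In bacteria, a free-replicating plasmid with just the interrupted gene can restore its downstream neighbours, even in all independent transformants. Recombination is probably responsible. For an archaeon this is grounds for a check, with no way to predict the frequency.

Do the complementation, but harvest RNA from the growth experiment and measure both later transcripts in parent, mutant, empty-vector and complemented strains. Examine the complemented locus by Southern blot for integration, and by PCR from outside the cloned region for repair. If growth returns without those transcripts, the first gene is enough for rescue. If they reappear, make an unmarked in-frame deletion, complement it at a distant site with minimal shared sequence, and recheck the transcripts.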